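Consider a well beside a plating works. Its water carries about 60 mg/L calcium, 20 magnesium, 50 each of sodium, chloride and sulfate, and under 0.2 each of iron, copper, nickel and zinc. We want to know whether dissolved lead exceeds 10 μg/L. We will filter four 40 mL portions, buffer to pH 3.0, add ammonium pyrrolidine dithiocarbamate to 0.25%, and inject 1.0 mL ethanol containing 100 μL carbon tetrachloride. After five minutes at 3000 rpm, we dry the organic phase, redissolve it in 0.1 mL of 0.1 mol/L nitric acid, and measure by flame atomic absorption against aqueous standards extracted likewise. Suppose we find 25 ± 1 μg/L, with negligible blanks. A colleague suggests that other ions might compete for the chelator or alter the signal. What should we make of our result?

For competition to matter, other ions would have to consume a substantial share of the chelator, so we compare the amounts. At 0.25%, the reagent is roughly 15 mmol/L. Calcium, magnesium and sodium are plentiful, but they have little affinity for its sulfur donors and remain in the water. Iron, copper, nickel and zinc do bind, yet together they amount to at most about 13 μmol/L. At two or three ligands per metal, they take roughly 30 μmol/L, or 0.2% of the supply. Ample reagent remains for lead at about 0.12 μmol/L, and chloride and sulfate at these levels bind lead far too weakly to hold it back.

We next ask what reaches the flame. Extraction leaves nearly all the major salts behind. With a nominal 400-fold concentration, our final solution contains about 10 mg/L lead and at most roughly 80 mg/L of each transition metal. That is a light matrix for flame atomic absorption, which is selective for lead and tolerates these metals at such levels. Our standards have undergone the same extraction, so ordinary losses are already included in the calibration, and the negligible blanks exclude appreciable lead from the reagents.

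Finally, we consider the size and direction of the error needed to change our decision. Competition would lower recovery, making us underestimate lead. For water that really contained 10 μg/L to read 25, something would have to inflate the signal two and a half times, and nothing in this composition could plausibly do that. The replicate scatter of 1 μg/L is also small beside the 15 μg/L margin.

We therefore accept the result. The sampled water contains about 25 μg/L dissolved lead and clearly exceeds 10 μg/L.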